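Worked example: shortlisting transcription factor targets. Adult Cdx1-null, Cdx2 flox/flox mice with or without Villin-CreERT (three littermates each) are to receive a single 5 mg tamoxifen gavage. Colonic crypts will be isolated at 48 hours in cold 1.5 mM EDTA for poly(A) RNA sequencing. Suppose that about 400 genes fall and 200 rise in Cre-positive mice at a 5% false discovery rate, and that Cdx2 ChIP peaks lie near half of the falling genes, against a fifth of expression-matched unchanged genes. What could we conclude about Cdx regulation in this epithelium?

Tamoxifen sends CreERT into the nucleus within hours, and a 5 mg dose should delete Cdx2 across much of the epithelium in roughly a day. Existing protein then decays and is diluted as crypt cells divide. With no Cdx1 to compensate, dependent transcripts fall, and sampling at 48 hours favours early responses over later tissue remodelling.

Could undeleted cells or lingering Cdx2 be holding targets at normal levels? Some 600 changed genes indicate that activity has already dropped substantially. Any remainder would shrink fold changes and leave some less sensitive targets off the list, but would not create an association with binding sites, so the shortlist holds.

Peaks lie near about 200 falling genes, where the matched background predicts 80, a 2.5-fold enrichment. We can conclude that, in the absence of Cdx1, Cdx2 is continuously needed to sustain hundreds of genes in adult colonic crypts, and probably activates many directly. The 200 bound, falling genes are our candidate direct targets, while the rising genes may reflect either lost repression or indirect responses.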